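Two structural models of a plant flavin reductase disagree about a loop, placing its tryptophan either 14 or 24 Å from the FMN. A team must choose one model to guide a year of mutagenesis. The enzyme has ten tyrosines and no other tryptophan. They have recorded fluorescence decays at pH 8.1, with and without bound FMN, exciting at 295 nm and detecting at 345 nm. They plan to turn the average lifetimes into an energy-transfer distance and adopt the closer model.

**Question 1. What must be established before these lifetimes can select a model?**

The team must show that the light comes from the loop. Within a protein, tyrosine can have a pKa as low as 7-8, and its ionized form absorbs at 295 nm and emits at 340-345 nm. An average lifetime could thus blend donors at several locations, producing a distance that belongs to none of them and favours the wrong model.

The deciding test is to mutate away the tryptophan and measure that protein under the same concentration, pH and settings, both with and without FMN. If it barely emits, the existing decays are usable.

**Question 2. What should they do if the mutant fluoresces?**

They should measure its absorbance at 295 nm over a range of pH, with free tyrosine for comparison, and fit the pKa. A rise around pH 8 makes tyrosinate plausible, although contaminants, unfolding and changes in FMN must be eliminated as causes. The mutant's background may differ from the original's, so subtraction gives only an estimate.

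For a clean donor, they should put 7-azatryptophan in the loop. They grow a tryptophan auxotroph, wash it, starve it for roughly 30 minutes, and feed it the analogue before inducing. They then use 310-320 nm excitation with detection near 380 nm, making sure that unlabelled reductase lacks this band and labelled reductase retains its activity and kinetics.

**Question 3. How does the verified signal lead to a choice?**

The lifetimes with FMN (τDA) and without it (τD) give E = 1 − τDA/τD. The distance is R = R₀(1/E − 1)^(1/6), where R₀ is the half-transfer distance for the donor actually used. Enhanced FMN emission provides a cross-check, since cofactor removal might move the loop.

They should also fit the anisotropy to r(t) = r₀exp(−t/θ). A θ near 1 ns indicates mobility and supports the usual orientation factor κ² = 2/3. A θ matching overall tumbling calls for a range, because R₀ scales with the sixth root of κ², and a value of 0.02 roughly halves the distance. If that range covers both predictions, these data cannot choose between the models.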